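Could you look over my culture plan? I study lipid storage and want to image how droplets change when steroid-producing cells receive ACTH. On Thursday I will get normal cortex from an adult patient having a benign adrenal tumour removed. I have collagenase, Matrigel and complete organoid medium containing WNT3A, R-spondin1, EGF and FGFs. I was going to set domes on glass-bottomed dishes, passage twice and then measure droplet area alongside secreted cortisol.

Leave out the Matrigel and expand the cells floating, moving them to glass only for imaging. Adult adrenocortical cells form organoids by self-assembly, which a gel probably obstructs. Embedded cells tend to grow adherently, and you could lose most of them when you passage.

1. Coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, then wash twice with PBS.
2. Digest the minced cortex in 1,000 U/mL collagenase I for 30 minutes at 37°C, quench with 10% serum and strain at 70 µm.
3. Seed about 30,000 cells per well directly in your medium.
4. Feed every three days, keeping the aggregates. They should appear within a week, and spreading on the plastic suggests faulty coating.
5. Collect your imaging material by passage three, after which growth slows sharply. Confirm that ACTH raises cortisol before interpreting the droplets.

Support for this approach comes from a single laboratory, and other matrices may work. If imaging requires a gel, try it on spare cells first and check their recovery after passaging.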